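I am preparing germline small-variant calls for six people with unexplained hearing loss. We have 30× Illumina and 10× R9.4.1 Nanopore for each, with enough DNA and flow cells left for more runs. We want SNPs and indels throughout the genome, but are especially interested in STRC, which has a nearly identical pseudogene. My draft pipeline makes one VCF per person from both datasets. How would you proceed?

Use Illumina alone for now, and bring Nanopore up to about 30× before relying on combined calls around STRC. At 10×, the long reads contribute enough contradictory indel evidence to spoil good short-read genotypes. Your draft could have around threefold more error, and training on that depth pairing does not prevent it. Such shallow data would be worth including if your Illumina coverage were under about 15×.

After topping up, run the joint caller for SNPs and duplicated regions. Long reads help distinguish gene from pseudogene, and at 30× each you might halve the error in duplications. Keep Illumina-only indels elsewhere, since even deep Nanopore tends to worsen them.

Experience elsewhere is mixed, and this assembled callset needs validation of its own. Subsample a truth genome unused in training to your final depths, then generate single-platform, joint and assembled calls. Evaluate SNPs and indels separately, overall and in duplications, homopolymers and tandem repeats. Divide each combined callset's 1 − F1 by the better single platform's, and use it only where the quotient is below one.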